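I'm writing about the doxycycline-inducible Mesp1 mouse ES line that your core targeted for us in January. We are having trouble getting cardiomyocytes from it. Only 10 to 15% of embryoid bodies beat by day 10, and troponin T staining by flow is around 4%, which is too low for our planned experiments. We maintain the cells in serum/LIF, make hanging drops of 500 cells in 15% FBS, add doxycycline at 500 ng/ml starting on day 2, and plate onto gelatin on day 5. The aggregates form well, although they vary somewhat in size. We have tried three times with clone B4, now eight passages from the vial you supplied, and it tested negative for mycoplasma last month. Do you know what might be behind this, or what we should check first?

The likeliest cause is the doxycycline window, particularly if you leave it on after day 2. Mesp1 normally acts transiently, and prolonged expression can suppress cardiac differentiation or favour other mesodermal fates. I would give 500 ng/ml from day 2 for only 24 to 48 hours, then wash the aggregates twice. Pooling the drops into a non-adherent dish on day 2 makes both dosing and washout more even.

The next suspect is serum, because FBS lots differ greatly in cardiac support and serum influences which fate Mesp1 promotes. Compare two or three tetracycline-free lots, add 50 µg/ml ascorbic acid, and try reducing serum to 2 to 5% after plating.

The third possibility is weak or patchy induction through silencing. Compare Mesp1 with and without fresh doxycycline after 24 hours, ideally by staining for the protein or its tag, since qPCR can hide a non-responding fraction. If only a minority respond, thaw an early vial and reselect if the construct allows it. Eight passages is not excessive, but also thaw afresh if colonies look flat or differentiated. Modest variation in aggregate size is unlikely to explain this much.

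The quickest test is one differentiation comparing no doxycycline, days 2 to 3, days 2 to 4 and your current schedule. Check induction on day 3, Flk1 and PDGFRα by flow on day 4, and troponin T on day 10. If a pulse wins, timing was the problem. If Mesp1 induces well but every arm is poor, suspect the serum or starting cells. Including the parental line will help show whether the problem is specific to B4.

If it is, the next step is a second clone. If both lines do poorly, I would move to serum-free differentiation with Activin A, BMP4 and VEGF, which needs titrating but is usually more efficient.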